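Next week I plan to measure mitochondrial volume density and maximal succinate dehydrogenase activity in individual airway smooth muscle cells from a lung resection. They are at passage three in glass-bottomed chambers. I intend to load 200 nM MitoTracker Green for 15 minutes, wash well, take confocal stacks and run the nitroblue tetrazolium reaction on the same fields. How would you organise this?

Use matrix-targeted GFP as your label. Your planned dye loading can lower succinate dehydrogenase activity despite careful washing and an artificial electron carrier, while still producing convincing linear traces.

Add CellLight Mitochondria-GFP at the recommended dose for 24 hours at 37 °C, rinse with PBS and leave the cells serum-free for 48 hours. Then image and assay evenly labelled cells.

GFP appears to preserve activity, but evidence is limited, so compare with unlabelled controls, using 20–30 cells each. Keep this label throughout, because its volume densities run higher than MitoTracker Red's.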